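Face-adjustment experiments are meant to find the apparent weight that observers consider most attractive. Women reliably slim men's faces in frontal photographs, yet do not slim 3D models shown from two angles. Nobody knows why. Agreement among observers, however close, says nothing about a condition that all of them share.

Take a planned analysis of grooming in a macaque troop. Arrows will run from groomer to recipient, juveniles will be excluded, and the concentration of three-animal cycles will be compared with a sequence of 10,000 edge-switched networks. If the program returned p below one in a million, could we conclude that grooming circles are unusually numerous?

Here too, many observations have their circumstances in common, so their consistency may mislead. The random networks are the observers, and concentration is the format in which the question is put. These observers also copy one another, since each network is made from the last. We should suspect too narrow a null distribution, which could turn chance grooming into an apparent social rule.

The conclusion would be premature, as significance from 10,000 switched networks can move by orders of magnitude between runs. Compare at least four independently seeded chains, which should agree in mean, spread and verdict. Use p = (b + 1)/(N + 1), where b of N networks match or exceed the observation. Moreover, concentration measures the cycles' share of all connected trios, and can be high even when their count is low. For a claim of "unusually numerous", specify counts beforehand and report concentration alongside.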